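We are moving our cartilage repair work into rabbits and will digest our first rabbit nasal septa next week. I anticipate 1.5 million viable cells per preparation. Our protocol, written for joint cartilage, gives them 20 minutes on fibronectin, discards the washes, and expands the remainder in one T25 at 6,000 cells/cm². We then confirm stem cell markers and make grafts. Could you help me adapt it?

Treat the first digest as a calibration, and save the washes. Your single T25 assumes that a tenth of the cells attach. In human septum, about half can attach, and the resulting cultures have no demonstrated growth or matrix advantage over unsorted cells. That evidence is thin, results elsewhere are mixed, and none of it establishes what rabbit cells do, so you need your own measurements.

1. Prepare for a large yield. The area needed is viable input × attached fraction ÷ seeding density. The human septal fraction of 0.55 would require about 140 cm², and the top of its 0.35–0.70 range would require 175 cm². Have seven T25 flasks available, plus some for controls.
2. Set aside some unsorted digest before anything touches fibronectin.
3. After the incubation, count the combined supernatant and washes. Calculate the attached fraction as (input − recovered cells) ÷ input. Handling losses push this figure upwards, so also count attached cells in several microscope fields. Seed according to the measured yield.
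4. Grow attached, unattached and unsorted cells in parallel, recording doublings and testing them at the same passage.
5. Use antibodies validated for rabbit on both fresh and cultured cells. In human septal cultures, CD44 and CD90 rise with or without selection, so your planned marker check could pass even if nothing had been enriched.
6. Run bone, fat and cartilage differentiation on every population. Even for human tissue, findings disagree on the potential of unattached cells.
7. Culture each in alginate for 21 days, then assess glycosaminoglycan content and matrix staining. Measure type I and II collagen too, but do not choose on RNA alone, because collagen findings conflict and transcripts may not track deposited matrix.

Repeat this across several animals, and keep the fibronectin step for grafts only if it improves matrix. Obtaining progenitors would additionally require low-density cloning and a test of prolonged proliferation.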